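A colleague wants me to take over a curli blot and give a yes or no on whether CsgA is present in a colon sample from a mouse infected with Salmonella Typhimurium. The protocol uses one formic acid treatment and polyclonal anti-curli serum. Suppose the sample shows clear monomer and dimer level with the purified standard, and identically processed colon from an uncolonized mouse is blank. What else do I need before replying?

My first thought is whether one treatment is enough. In this kind of tissue, a single exposure to formic acid can leave the anti-curli signal up in the well while purified fibers resolve into subunits. Someone who discards the wells and finds no monomer may then call a curli-containing sample negative. That is why the default for gut tissue is three cycles of 90% formic acid, freezing and lyophilization, with the wells transferred.

But that trouble concerns missing bands, and in this case I would be looking right at them. Both run where the standard says they should. The uncolonized colon, handled the same way, gives nothing, so I have no reason to blame ordinary tissue background.

Could some CsgA still be locked in fibers? It could, and I would care if I had been asked how much there is. I have only been asked whether it is there, and material left behind cannot cancel a specific detection of the material that came out.

There is no need for days of further lyophilizing. With that blot, my reply is yes, CsgA is present.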